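Serial reaction time scoring is meant to measure how well someone has learned a sequence of key presses, using the slowdown when the sequence changes. People start adapting within a few repetitions, so a whole-block average probably understates the disruption. Phases or components that behave differently need separate scores.

**Choosing control lines**

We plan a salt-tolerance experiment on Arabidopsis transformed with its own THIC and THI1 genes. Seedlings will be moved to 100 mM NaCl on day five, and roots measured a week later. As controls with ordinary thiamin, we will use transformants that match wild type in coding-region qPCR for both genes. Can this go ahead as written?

The controls are being chosen on a combined score, in which opposite movements can cancel. Transgenic RNA is like the initial slowdown, and declining native RNA like the adaptation that obscures it. A thiamin-rich line could thus become a control, making any real benefit look smaller.

Amend the plan first. These double transformants can have wild-type totals with free thiamin raised over tenfold. Reduced native expression is the likely reason, even for THI1, which lacks a riboswitch. Because the two RNAs coexist, they must be separated by sequence instead of by time.

1. Sample RNA and metabolites from the same plates at a fixed hour.
2. Assay a transcribed region unique to each transgene, verifying that wild type is blank.
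3. Quantify free thiamin, thiamin monophosphate and thiamin pyrophosphate separately by LC–MS/MS.
4. Accept as controls only lines with no transgenic transcript and wild-type vitamer levels.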